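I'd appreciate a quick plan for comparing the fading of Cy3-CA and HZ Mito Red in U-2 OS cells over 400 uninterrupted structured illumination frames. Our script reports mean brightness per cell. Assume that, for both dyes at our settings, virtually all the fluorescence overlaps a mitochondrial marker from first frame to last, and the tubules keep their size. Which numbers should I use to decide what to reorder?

Use the per-cell means your script already produces. They become misleading when a meaningful share of the light comes from outside mitochondria. That happens with 0.5 μM MitoTracker Red in U-2 OS cells under continuous structured illumination, where signal in the endoplasmic reticulum can make the dye seem more durable than it is.

In the case you describe, the fluorescence stays on mitochondria of constant size throughout. Cell brightness and mitochondrial brightness will therefore fall in proportion and give the same ranking.

Record several cells per dye in separate dishes, using matched illumination and a fresh field for each movie. Subtract background and divide each trace by its first value. Read off the frame at which it has lost 20%, then the fraction remaining at frame 400. You want both numbers because dyes that look alike early can pull apart near the end. Show the spread between dishes with the averages, and reorder the dye whose whole-cell signal lasts better over the movie length you need.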